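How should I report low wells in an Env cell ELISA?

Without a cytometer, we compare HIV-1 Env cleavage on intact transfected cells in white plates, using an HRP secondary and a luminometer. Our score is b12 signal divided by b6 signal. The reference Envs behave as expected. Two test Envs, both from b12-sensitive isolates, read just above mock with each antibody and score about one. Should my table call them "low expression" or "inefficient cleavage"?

Neither label is justified yet. Both b12 and b6 recognize the CD4 binding site, and shielding there can suppress both readings on abundant, cleaved Env. An antibody can neutralize yet stain poorly, and using a luminometer changes none of this.

Add parallel wells for 2G12 and PGT121 to measure expression, including both because isolates may lack one epitope. Also run dilutions of PGT151, PGT145, b6, F105 and 39F. Report each separately:

Normalized binding = (antibody luminescence − its mock)/(expression marker luminescence − its mock).

Define high and low using cleaved and uncleaved references with the same marker. High PGT151 plus low b6, F105 and 39F indicates cleavage whatever b12 does, and PGT145 binding strengthens the case. Strong binding by those non-neutralizers means uncleaved or open. If expressed Env binds neither group, write "unresolved".

The supporting evidence is narrow and comes from cytometry, so validate your plates. Each Env's cleavage-defective mutant should gain non-neutralizing binding without changing expression, and plasma membrane Env precipitated with a cleavage-independent antibody should be mainly gp120.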